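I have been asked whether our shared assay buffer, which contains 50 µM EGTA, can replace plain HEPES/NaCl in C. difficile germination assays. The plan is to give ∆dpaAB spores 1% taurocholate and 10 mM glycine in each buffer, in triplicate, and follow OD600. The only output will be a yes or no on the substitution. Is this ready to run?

One arm withdraws an ingredient that may have several jobs, which usually tempts people to blame the whole defect on the best-known one. These spores use calcium as a co-germinant, but appear also to need low-micromolar amounts, probably as a cofactor. Chelation removes both, making the signal look indispensable. A test of that signal would therefore need untreated buffer, with depletion examined separately.

However, the mistake requires me to attribute the defect to something, and I am only judging a buffer. EGTA may well block germination through the trace requirement, and a block by any route means the same "no". I will run the triplicates as written and reject the substitution if the shared buffer impairs germination.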